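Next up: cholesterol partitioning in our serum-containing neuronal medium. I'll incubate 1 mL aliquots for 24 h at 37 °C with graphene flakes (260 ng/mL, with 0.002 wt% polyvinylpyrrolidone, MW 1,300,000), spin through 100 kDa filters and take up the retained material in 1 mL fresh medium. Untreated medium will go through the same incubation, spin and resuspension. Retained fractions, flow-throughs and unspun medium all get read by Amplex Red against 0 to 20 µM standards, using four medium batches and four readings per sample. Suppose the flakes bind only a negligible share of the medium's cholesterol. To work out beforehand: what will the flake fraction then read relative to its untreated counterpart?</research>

It helps to follow the cholesterol without any flakes first. In serum it travels mainly in lipoproteins, which are large enough for a 100 kDa filter to retain. Resuspending them in fresh medium adds another full portion of cholesterol, so the retained fraction could approach twice the unspun concentration. Your untreated medium gets the same spin and resuspension, so both contributions appear on each side of the comparison.

The polyvinylpyrrolidone does not cancel in that way, since it is present only with the flakes and is also retained. At 0.002 wt%, you have 20 µg/mL, nearly 80 times the graphene mass. However, it is a hydrophilic polymer that should compete poorly with lipoproteins for cholesterol, and it is generally well tolerated by enzymes at this concentration. It is also small beside the roughly milligram quantities of serum protein reaching the filter. Even if it bound some cholesterol or tightened the membrane, it could add little to the retention of something already mostly retained. A dispersant-only aliquot would be useful if an unexpected difference appeared.

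The flakes themselves could absorb light or adsorb the fluorescent resorufin product, which your standards would not correct for. At 260 ng/mL, though, their absorbance is roughly 0.01 per centimetre, implying a percent or two at most before dilution. Even binding their own mass of dye would remove only about 1 µM, against the tens of micromolar or more of cholesterol likely in the undiluted fraction.

You should therefore expect the flake fraction to read essentially the same as its untreated counterpart, a ratio of about 1. Both should exceed unspun medium, approaching twofold if recovery is good, and both flow-throughs should be low. Dilute the retained fractions equally to fall within your 0 to 20 µM standards, and judge binding against the untreated retained fraction.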